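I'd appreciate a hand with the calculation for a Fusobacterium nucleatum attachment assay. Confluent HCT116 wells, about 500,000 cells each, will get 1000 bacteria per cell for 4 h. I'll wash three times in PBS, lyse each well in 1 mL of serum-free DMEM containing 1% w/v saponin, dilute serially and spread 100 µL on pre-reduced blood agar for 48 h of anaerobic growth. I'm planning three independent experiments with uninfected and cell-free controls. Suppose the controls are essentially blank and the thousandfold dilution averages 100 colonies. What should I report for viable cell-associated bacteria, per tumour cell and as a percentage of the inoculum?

Let's follow the bacteria from the well to the plate. Each well receives 500,000 × 1000, or 5 × 10^8. Washing removes the free ones and leaves those attached or internalised, and your blank cell-free wells argue against carryover or sticking to plastic.

At lysis, saponin could in principle kill bacteria along with the tumour cells, and it would need to kill about half to shift your answer twofold. However, it works mainly by binding membrane cholesterol, which Fusobacterium does not rely on, and the bacterium also has an outer membrane. Substantial killing during a brief lysis is unlikely, and only 0.001% saponin remains in the dilution you plate.

Between lysis and plating, oxygen could kill some bacteria, and clumps could each yield a single colony. F. nucleatum tolerates short air exposure reasonably well, so prompt plating on pre-reduced agar and thorough mixing should keep these losses modest. Any that died during the 4 h incubation are properly excluded from a viable count.

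Your 100 colonies from 0.1 mL of the thousandfold dilution give 100 × 10 × 1000 = 10^6 CFU/mL, or 10^6 CFU in the 1 mL lysate. Report 2 viable cell-associated CFU per tumour cell, equivalent to 0.2% of the inoculum, with the spread across your three experiments. This covers attached and internalised bacteria together.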